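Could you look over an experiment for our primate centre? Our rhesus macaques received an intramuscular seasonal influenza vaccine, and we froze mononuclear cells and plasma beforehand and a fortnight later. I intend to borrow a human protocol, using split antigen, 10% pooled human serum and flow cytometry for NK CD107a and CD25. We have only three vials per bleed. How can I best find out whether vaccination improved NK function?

Your human serum brings its own influenza antibodies. With human cells, these support CD107a and CD25 even before vaccination, leaving little difference between bleeds. CD25 also relies on IgG and type I interferon, with no detectable need for IL-2, so it says little about T cell help. Divide your vials between two experiments.

For changes in the cells, make IFN-γ the endpoint, since it depends on IL-2 and survives IgG removal. Run part of one serum lot over protein G, filter it, and confirm roughly 95–98% antibody loss by ELISA. Culture both bleeds for 18 hours in 10% intact or depleted serum, with and without antigen. Subtract unstimulated values, then subtract baseline within each medium. Stratify by cytomegalovirus status if your colony allows, as seropositive people show little boost.

For changes in antibody, give each animal's baseline cells its pre- or post-vaccination plasma plus antigen, and measure CD107a after six hours. Never combine vaccine types.

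Human findings vary between laboratories, including both rises and falls with post-vaccination plasma. Pilot both experiments before trusting them in macaques.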